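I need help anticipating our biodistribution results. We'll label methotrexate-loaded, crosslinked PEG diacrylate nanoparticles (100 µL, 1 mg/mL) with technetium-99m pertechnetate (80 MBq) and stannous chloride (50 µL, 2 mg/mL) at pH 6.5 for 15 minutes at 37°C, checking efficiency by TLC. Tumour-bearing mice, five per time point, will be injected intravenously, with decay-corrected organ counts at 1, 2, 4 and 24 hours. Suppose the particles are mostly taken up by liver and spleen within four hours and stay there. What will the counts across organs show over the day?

Label loss is worth considering because your particles have no dedicated chelator. Released pertechnetate would appear in stomach, thyroid and urine. However, your roughly 0.5 µmol of tin exceeds the picomoles of technetium by about ten thousandfold or more, so reduction should be nearly complete. Overturning the organ pattern would require losing around half the label within hours, which is unlikely for reduced technetium that is quickly sequestered.

That tin excess matters more for interpretation. You have 100 µg each of stannous chloride and particles, and tin hydrolyses at pH 6.5. The resulting radiocolloid could carry a substantial share of the activity, stay at the origin in ordinary TLC, and also lodge in liver and spleen.

Decay is manageable. After 24 hours about 6% remains, so a 2 MBq injection leaves roughly 125 kBq, ample for gamma counting.

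Given your supposition, expect blood counts to fall while liver and spleen rise by four hours, then stay roughly level after decay correction, perhaps slipping modestly. Liver should dominate total activity, spleen may rival it per gram, and tumour should be low. Because colloid would look similar, run a particle-free labelling control before attributing those counts to your carrier, and count stomach and thyroid too.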